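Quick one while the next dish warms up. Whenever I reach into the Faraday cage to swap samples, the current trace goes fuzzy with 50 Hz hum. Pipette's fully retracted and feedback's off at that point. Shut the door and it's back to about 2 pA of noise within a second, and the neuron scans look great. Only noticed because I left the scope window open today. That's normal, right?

Yes, that's completely normal. With the door open the shielding is broken, and your body acts as an antenna, coupling mains hum into the very sensitive headstage input. A return to about 2 pA as soon as you shut the door shows that the cage is doing its job.

With the pipette retracted and feedback off, the hum can't drive the tip into anything or affect your scans. Just keep closing the door before you start the approach, and touch the grounded cage before reaching in, as static can damage the headstage.

There's nothing to fix, so carry on with the next dish.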